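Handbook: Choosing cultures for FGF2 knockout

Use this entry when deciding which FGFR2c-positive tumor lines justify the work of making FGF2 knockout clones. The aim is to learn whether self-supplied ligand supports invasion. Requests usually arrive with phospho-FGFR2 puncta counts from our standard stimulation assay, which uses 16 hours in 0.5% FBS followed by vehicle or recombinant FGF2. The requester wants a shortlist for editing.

1. **Measure basal phosphorylation in 10% FBS before excluding any line.** Starvation can shut down endogenous FGF2 and conceal a loop even when recombinant ligand works.
2. Run 0.5% FBS in parallel and stain unstimulated wells from both conditions for FGF2. Losing ligand and signal together points to an interrupted loop.
3. Repeat this check for every line. Laboratories' findings differ, and certain FGF loops in other cell types survive serum withdrawal.
4. Shortlist lines with FGF2 and basal signal that an FGFR inhibitor lowers, because these have a candidate loop for knockout to test.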